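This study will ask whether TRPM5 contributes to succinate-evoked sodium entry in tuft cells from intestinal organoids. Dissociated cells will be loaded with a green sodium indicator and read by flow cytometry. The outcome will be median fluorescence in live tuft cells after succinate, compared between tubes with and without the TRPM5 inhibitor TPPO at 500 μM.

Undiminished fluorescence will not exclude TRPM5. In SBFI-loaded HGT-1 cells, this TPPO concentration elevates the signal itself and enlarges caffeine's largely TRPM5-dependent response. The rise might come from other ion channels or from the solvent.

To determine whether our assay is affected, each run will include matched solvent, succinate, TPPO, both agents, and unstained TPPO tubes, at 500, 150 and 50 μM. At a dose expected to inhibit without altering baseline or background, we will compare combination minus TPPO with succinate minus solvent as supporting evidence. Failing that, we will use verified TRPM5 knockdown.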